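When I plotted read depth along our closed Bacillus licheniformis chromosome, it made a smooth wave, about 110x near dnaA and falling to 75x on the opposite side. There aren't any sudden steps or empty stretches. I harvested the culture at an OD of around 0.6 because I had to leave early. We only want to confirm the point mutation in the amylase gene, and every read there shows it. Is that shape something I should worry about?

No, that's the normal shape for a growing culture, and your mutation call stands. At an OD of 0.6, the cells were still actively copying their chromosomes. Replication starts near dnaA and runs both ways to the terminus on the opposite side, so the DNA you extracted held more copies of the regions near the origin. Your ratio of about 1.5 is entirely ordinary.

A large duplication or deletion would give a sudden step or an empty stretch, and you have neither. The gradient only changes how many reads cover each position, and even 75x is ample for confirming a point mutation.

For your records, I'd do three small things:

- Note the depth at the mutation and the number of supporting reads, and save an IGV screenshot showing both strands.
- Check that the change gives the intended codon, remembering that amylase residue numbering often leaves out the signal peptide.
- Write down the harvest OD beside the plot, so the next person knows why it curves.

There's no need to regrow or resequence. If you ever want flatter coverage, for example to measure copy number, harvest in stationary phase, when most cells have finished replicating. For this job, leaving early cost you nothing.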